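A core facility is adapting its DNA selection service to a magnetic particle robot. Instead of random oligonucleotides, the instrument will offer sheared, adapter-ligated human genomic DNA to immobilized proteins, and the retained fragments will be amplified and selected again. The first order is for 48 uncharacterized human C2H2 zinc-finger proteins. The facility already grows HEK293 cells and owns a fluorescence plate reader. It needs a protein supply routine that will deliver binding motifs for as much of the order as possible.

Synthesize the proteins as eGFP fusions in wheat germ extract, using SP6 vectors and coupled transcription-translation. Automation and genomic libraries still depend on protein that binds DNA, and source seems to matter most. As a rough guide, expect motifs for half the arrays, compared with one in six from human lysate and one in ten from bacterial translation. These estimates are loose, so check them with matched constructs in one run. Accept preparations on reproducible motif enrichment, because bright, correctly sized protein often selects nothing, even when human cells made it.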